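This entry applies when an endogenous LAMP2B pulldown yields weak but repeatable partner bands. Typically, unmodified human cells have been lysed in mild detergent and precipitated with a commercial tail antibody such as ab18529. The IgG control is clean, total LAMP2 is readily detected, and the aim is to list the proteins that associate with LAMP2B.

Check the eluate for LAMP2A before listing anything. Substantial LAMP2A can come down with ab18529, bringing partners such as CD63 and Alix. Repetition reproduces this error, IgG misses it, and pan-LAMP2 blots cannot separate the co-migrating isoforms.

1. Split the lysate equally among anti-LAMP2B, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG. Use 0.5% NP-40 for lysis and 0.15% for washes.
2. Probe all eluates for both isoforms, CD63, Alix and your candidate. LAMP2A in the anti-LAMP2B lane means that capture is mixed. Test each lot, as the supporting evidence covers only one cell line.
3. Compare candidate signal divided by LAMP2A signal between the isoform pulldowns, using unsaturated bands on shared blots. Similar ratios point toward LAMP2A, though only roughly, because tail antibodies may displace partners.
4. Resolve mixed capture by repeating in exon 9A knockout cells that retain LAMP2B and the candidate. Accept partners that remain there but are lost without LAMP2B.

Without knockouts, analyze both isoform pulldowns by mass spectrometry. Keep hits favoring anti-LAMP2B as candidates and leave shared hits unassigned.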